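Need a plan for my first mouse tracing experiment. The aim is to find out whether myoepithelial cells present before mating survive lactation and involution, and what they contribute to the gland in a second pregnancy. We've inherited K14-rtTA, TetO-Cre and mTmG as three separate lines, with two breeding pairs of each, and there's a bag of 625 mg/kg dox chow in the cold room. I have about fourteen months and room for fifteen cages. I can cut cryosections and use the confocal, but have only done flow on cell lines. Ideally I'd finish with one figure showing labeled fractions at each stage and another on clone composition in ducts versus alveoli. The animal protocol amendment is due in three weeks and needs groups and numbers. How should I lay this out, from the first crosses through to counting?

I'd label heavily for fractions and sparsely for clones, counting both by confocal against undosed controls.

- Months 1 to 6: Cross K14-rtTA with TetO-Cre, then double carriers with homozygous mTmG. One pup in eight is a usable female, so request about 280 for 35, plus breeders and studs, staggering cohorts.
- Fractions (16 females): Feed chow from eight to ten weeks old, then wait three weeks. Collect four each before mating, at lactation day 10, four weeks after weaning and late in second pregnancy.
- Clones (10): Pilot single low-dose dox injections in four, targeting 1% labeling. Collect three before mating and three in second pregnancy.
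- Leak controls (9): Collect three undosed triple carriers at each stage after mating. Even with clean virgins, this driver can label luminal cells without dox during pregnancy, mimicking basal ancestry. The rate is uncertain, so subtract your controls' mean luminal clone frequency.

Reserve three months for counting 1,000 basal cells per mouse in K14/K8-stained sections, and ductal versus alveolar clones in cleared tissue. Stable fractions show lineage persistence, rather than individual cell survival.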